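Parasitologists reasonably assume that living Toxoplasma will eat visible holes in a cell layer within a week. Under the drug atovaquone, however, a strain with defective mitochondrial DNA repair can need nearer twelve days, and its survivors get counted as dead.

Electrophysiologists may similarly expect the channel blocker ZD7288 to act within twenty minutes. In thick, cool spinal slices it can take over an hour, probably partly through slow penetration, so sensitive neurons appear resistant. Both measurements end before the subject has had time to respond.

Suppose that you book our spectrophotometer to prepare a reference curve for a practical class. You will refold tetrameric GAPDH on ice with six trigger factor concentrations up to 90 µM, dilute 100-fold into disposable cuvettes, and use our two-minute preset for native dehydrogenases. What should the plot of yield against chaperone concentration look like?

Our preset corresponds to the week of growth or the twenty-minute exposure, and your chaperone-rich samples to the overlooked survivors and neurons. Expect the upper end of the plot to be too low, which could teach the class that folding has failed where it has nearly finished.

The delay has its own mechanism here. Bound subunits can be close to native, but after dilution trigger factor competes with their assembly into active tetramers. The resulting lag grows with chaperone concentration and can pass ten minutes.

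Please book enough time to pilot the 90 µM sample for 30–60 minutes, reading every 10–15 seconds with substrate to spare. Record all samples until their slopes stop rising. Override the automatic initial-rate fit, select each trace's steepest sustained linear region, and express its blank-corrected slope as a percentage of that for the same amount of native enzyme.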